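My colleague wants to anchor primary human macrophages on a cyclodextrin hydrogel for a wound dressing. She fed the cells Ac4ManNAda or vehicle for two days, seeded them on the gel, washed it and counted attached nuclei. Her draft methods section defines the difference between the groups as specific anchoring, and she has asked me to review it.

That difference may include activation. In RAW 264.7 cells, adamantane labeling alone raises CD11b, CD86, F-actin and adhesion. The evidence covers only that line, so she should test her own cells. Without cyclodextrin, she should compare those markers after vehicle, Ac4ManNAda, amantadine, ManNAc and Ac4ManNAc, with lipopolysaccharide as a benchmark. A response to amantadine but neither plain sugar implicates the tag, even if nitric oxide is absent. She should then define anchoring as labeled-cell attachment to cyclodextrin gel minus labeled-cell attachment to plain gel, and confirm that preblocking the gel with amantadine shrinks it.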